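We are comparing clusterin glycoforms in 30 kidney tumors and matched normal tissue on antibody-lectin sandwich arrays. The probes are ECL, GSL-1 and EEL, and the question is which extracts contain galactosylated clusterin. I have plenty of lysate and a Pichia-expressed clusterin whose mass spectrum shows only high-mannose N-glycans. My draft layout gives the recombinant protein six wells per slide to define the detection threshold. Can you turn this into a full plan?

A glycoprotein can lack a lectin's textbook ligand and still bind it strongly. ECL, GSL-1 and EEL can all light up a high-mannose yeast protein, with ECL and GSL-1 sometimes reading higher than on a galactosylated tissue form. A threshold from your six wells could thus classify galactosylated tumors as negative.

Support for this is narrow, other laboratories' results are mixed, and mannose cross-reactivity is an unproven explanation. Check your recombinant against buffer-only spots, and accept it as a control only for lectins that leave it negative. Then proceed as follows.

1. Print an antibody to an unmodified peptide epitope, and oxidize and block its glycans. If the epitope survives, boil lysates in 0.5% SDS for ten minutes to release associated glycoproteins, then dilute into nonionic detergent.

2. Establish equal capture with an antibody probe. Run a dilution series and compare within its rising portion, since rankings can shift with concentration and saturation can depress signal.

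3. Most importantly, make the negatives from kidney clusterin itself. Use β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative, including for EEL, if the ligands are N-linked. Include mock digests, verify removal independently and measure capture again.

4. Calculate each lectin's threshold as the mean plus three standard deviations of replicate digested wells. Investigate any control well above buffer before using it. Positives must exceed the threshold and lose signal when digested.

5. Probe every extract with microvirin, which is more selective for high-mannose glycans than ConA or GNL. Where these bind, regard all three galactose lectins as ambiguous, since a mannose-rich tumor form could be miscalled.

6. Report galactose only with galactosidase sensitivity or mass spectrometry behind it. Loss after Endo H points to high-mannose or hybrid glycans. Sugar competition shows that the binding site is involved but cannot name the glycan.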